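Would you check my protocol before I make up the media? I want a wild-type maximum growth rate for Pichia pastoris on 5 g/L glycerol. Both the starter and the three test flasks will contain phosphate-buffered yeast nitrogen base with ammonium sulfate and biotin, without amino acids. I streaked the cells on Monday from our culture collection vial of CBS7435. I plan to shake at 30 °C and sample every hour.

Most people would use that minimal medium and fit the exponential phase, and here that is right. Histidine must be added to starter and culture when the strain is X-33, a nominal wild type whose defective His4 (C557G) slows unsupplemented growth and which has over 70 other mutations from GS115. Your CBS7435, also called Y-11430, is their unmutagenized ancestor and makes histidine normally. Go ahead as written. Take the slope of ln(OD) against time over each flask's exponential stretch, and report the mean and spread with the strain and medium.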